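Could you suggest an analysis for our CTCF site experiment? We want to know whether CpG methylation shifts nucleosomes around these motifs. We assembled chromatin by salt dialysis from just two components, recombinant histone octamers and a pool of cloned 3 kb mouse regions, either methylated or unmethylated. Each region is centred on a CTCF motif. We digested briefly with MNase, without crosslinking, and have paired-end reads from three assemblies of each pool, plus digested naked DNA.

The standard approach counts all mononucleosome-sized fragments as nucleosomes, and its weakness is that other particles can pass the same filter. In lightly digested native chromatin from cells, sites occupied by CTCF or REST can yield fragments of about 122–137 bp. There, one would follow those separately, profile the flanks with 162–188 bp, and check identity by histone and factor ChIP. Results differ among labs, so anyone using cells should look for the effect on a plot of length against position.

Your assemblies contain only histones and DNA. With no CTCF protein to occupy the motifs, that source of confusion is absent, and the standard analysis is right.

1. Align the pairs to your cloned regions and retain properly paired, uniquely mapped fragments.
2. Compare length distributions to confirm that the methylated and unmethylated assemblies were digested to a similar extent. Check that histone loading was comparable too.
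3. Select one ordinary mononucleosome window, such as 130–200 bp, for all libraries. Keep the fragments around 147 bp, because discarding them would only waste good data.
4. Orient the regions by motif strand, count midpoints in 10 bp bins, and take a three-bin moving average. Divide each profile by its regional mean, remembering that this measures relative positioning.
5. Process the naked DNA in the same way. MNase prefers AT-rich DNA, so treat peaks shared with that control cautiously.
6. Compare methylated and unmethylated profiles region by region as well as on average, and trust shifts that exceed the variation among replicate assemblies.

A reproducible peak over the motif that the naked DNA does not explain can be read as a positioned nucleosome. Revisit the size selection if you later add CTCF or nuclear extract.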